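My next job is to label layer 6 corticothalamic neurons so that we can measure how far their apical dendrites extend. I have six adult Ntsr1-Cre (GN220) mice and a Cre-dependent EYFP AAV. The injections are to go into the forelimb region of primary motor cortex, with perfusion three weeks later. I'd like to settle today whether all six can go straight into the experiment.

The injection site is primary motor cortex, where this line's labeling is confined to layer 6. That settles most of the planning.

I would hesitate if the needle were going into medial prefrontal cortex. Labs get different results there: GN220 has labeled layer 5a cells projecting to the accumbens while missing layer 6, whereas a line listed as GN209 has labeled mainly corticothalamic layer 6. I couldn't be sure that the founder accounts for the difference, so for a prefrontal project I'd spend two or three of our mice on layer stains and on imaging both targets. But motor cortex is the very site I'd use as the positive control in that exercise. The ordinary procedure will do.

1. I'll check each animal's genotype against the colony record, as for any Cre experiment.
2. I'll inject slowly into the deep layers at our forelimb coordinates, using our usual dilution for sparse labeling so that individual dendrites can be followed. The pipette will stay in place for several minutes to limit backflow.
3. After three weeks I'll perfuse, postfix and cut thick coronal sections, keeping them in order.
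4. I'll immunostain EYFP so that fine dendritic tips are visible, and add DAPI to show the cortical architecture.
5. I'll confirm that each injection sits in primary motor cortex and that the tissue is healthy. If one is blank, I'll look at the usual suspects, such as a blocked pipette or a genotyping error.
6. I'll trace well-isolated neurons, exclude those whose apical dendrites are cut at the section surface, and measure each dendrite's reach relative to the pia.

Nothing here calls for a separate mapping cohort or another driver. I'll book all six mice for surgery and treat the labeled neurons as layer 6 corticothalamic cells.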